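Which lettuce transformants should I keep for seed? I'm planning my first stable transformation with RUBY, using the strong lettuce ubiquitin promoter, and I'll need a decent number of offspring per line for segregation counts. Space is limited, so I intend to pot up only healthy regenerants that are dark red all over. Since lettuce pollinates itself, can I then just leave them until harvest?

Segregation counts come from seeds, and every selfed seed needs working pollen and a working ovule from the same plant. Your darkest regenerants can make yellow pollen yet fail as pollen parents, and will self only about 0–50 seeds each. My own hunch is that making all that pigment costs them too much.

Save some of your space for patchy plants, which seed more dependably and can throw fully red offspring, and some for wild type timed to flower with them. Wipe wild-type pollen onto the dark plants' stigmas, label those heads, and collect roughly a fortnight later. You'll get progeny, though I wouldn't promise a bigger crop than from selfing. Score them separately, as a true cross gives 1:1 inheritance for a single insertion.

When flowering starts, label around ten crossed and ten selfed heads per plant on a few reds and neighboring greens. Count filled seed per head two to three weeks on, and size your families accordingly. Until selfing proves sufficient, keep pollinating every dark plant you care about.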